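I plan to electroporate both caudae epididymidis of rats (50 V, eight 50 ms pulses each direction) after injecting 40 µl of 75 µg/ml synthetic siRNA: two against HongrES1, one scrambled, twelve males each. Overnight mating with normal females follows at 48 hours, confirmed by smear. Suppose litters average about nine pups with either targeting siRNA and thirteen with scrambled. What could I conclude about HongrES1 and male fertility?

Consider what the cauda goes through. Its epithelium receives an injection and a train of pulses, takes up siRNA and probably becomes briefly inflamed, while the stored sperm experience the same field. That could harm fertility, but the scrambled group undergoes it too, and thirteen pups is a normal rat litter. Injury would have to be consistently worse with both targeting sequences to explain your gap. Two independent sequences giving the same result also make an off-target effect unlikely.

Over the next hours, free siRNA is cleared, so you might worry that expression recovers before mating. However, the guide strands already loaded into the silencing complex usually work for several days, particularly in slowly dividing cells like these. Mating at roughly 48–64 hours should fall within that period. Early recovery would also shrink the difference, so it couldn't create the reduction you describe.

Meanwhile, the sperm sit in fluid that still contains HongrES1 made before treatment, and some already carry it on their surface. As secretion falls, their exposure declines only as fast as that protein turns over. At ejaculation they are therefore probably partly depleted. Again, this would tend to understate the protein's importance. Measuring HongrES1 in caudal tissue and on sperm at 48 hours would confirm the knockdown and show its extent.

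Provided the difference holds with the male as the unit, you could conclude that HongrES1 in the cauda very likely contributes to normal male fertility, with targeting reducing litter size by about 30%. The smears show that failure to mate isn't the explanation. You couldn't conclude that HongrES1 is indispensable, or that complete loss would have only this modest effect. Litter size also doesn't distinguish impaired capacitation or fertilisation from later embryo loss, which would require fertilisation rates or counts of implantations against corpora lutea.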